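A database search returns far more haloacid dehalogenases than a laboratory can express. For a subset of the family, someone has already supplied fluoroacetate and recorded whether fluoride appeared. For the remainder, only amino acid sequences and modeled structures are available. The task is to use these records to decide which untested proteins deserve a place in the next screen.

Start with how a label arises. Expressing cells are washed twice in HEPES to remove interfering phosphate, then spend 24 hours at 37 °C in 1 mM fluoroacetate. A 200 µL supernatant sample receives 40 µL of reagent comprising 400 µM xylenol orange, 250 µM zirconium, and 7.8 M HCl. Fluoride draws zirconium away from the dye. Read within 15 minutes against matrix-matched standards, A480/A540 exceeding 1.8 signifies over 100 µM fluoride, and less than 1.2 is negative. A companion chloroacetate test shows whether a negative protein works at all.

Each label thus reflects a whole protein, including distant residues such as the C-terminal tail that influence specificity. Reducing that protein to a simulated halide-pocket distance loses information, and the two activity classes overlap on that measure. They also intermingle on a tree. The quantity to estimate is therefore P(defluorination | full sequence), and the procedure follows.

Estimation requires both outcomes, so gather positives and confirmed negatives, assaying across clusters if few exist. Positions must be comparable, so align references and candidates using structure, retaining the termini. Constant columns tell us nothing and are deleted. Residues are categories and are one-hot encoded.

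Positions may interact, which suits a random forest. Grow 1,000 trees, cross-validate the splitting rule, node size, and features per split, and assess repeated stratified 80/20 partitions. Since close relatives leak answers across partitions, also withhold complete clusters, with mutants beside their parents. Benchmark against the nearest labeled homolog, and fall back on diversity if both fail.

Sort by full-length probability. A model restricted to the last 41 aligned positions sees less and serves only as corroboration. Prefer varied candidates above about 0.8, demote those at or below 0.5, and test a few lower scorers, because prospective evidence remains thin. Retrain after confirming hits with purified protein and ion chromatography.

Finally, predictions inherit the scope of their labels. They cover this family acting on fluoroacetate, and other substrates require direct measurement.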